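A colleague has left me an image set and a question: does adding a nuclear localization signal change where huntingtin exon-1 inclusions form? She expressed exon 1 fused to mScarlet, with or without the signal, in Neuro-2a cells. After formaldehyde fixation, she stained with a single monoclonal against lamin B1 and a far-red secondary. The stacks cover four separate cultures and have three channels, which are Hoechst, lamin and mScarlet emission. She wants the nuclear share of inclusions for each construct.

Fixed cells, one monoclonal and an inclusion count make me check what the antibody is for. When a single clone is used to detect huntingtin, it can label only the edges of inclusions or miss some entirely, depending on its epitope. I would then want a second huntingtin epitope stained before trusting the totals.

Her monoclonal only marks the nuclear envelope. The inclusions are seen through the mScarlet fused to the protein, so their detection does not depend on any huntingtin epitope. The existing images will do, and I will run a standard localization analysis.

1. I will recode the filenames so that I cannot tell which construct I am scoring.
2. I will keep cells whose full depth lies within the stack and whose lamin outline can be traced. I will record exclusions for each construct in case they are uneven.
3. I will segment nuclei in three dimensions from the lamin signal, checking the outlines against Hoechst.
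4. I will segment mScarlet inclusions using the same size and intensity criteria throughout, and inspect several fields to make sure that bright, diffuse nuclear protein is not being called an inclusion.
5. I will assign each object to the nucleus or cytoplasm. For those touching the envelope, I will use orthogonal views, because a cytoplasmic inclusion can sit in a nuclear indentation and look internal in a projection. Any that remain ambiguous will be listed separately.
6. For each culture and construct, I will divide nuclear inclusions by all assigned inclusions. I will also record inclusions per expressing cell, so that a few crowded cells do not dominate unnoticed.
7. I will compare constructs with the four cultures as replicates, after checking that expression levels are similar.

She will get the individual culture values, the difference with its confidence interval, and representative side views. No new staining is needed.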